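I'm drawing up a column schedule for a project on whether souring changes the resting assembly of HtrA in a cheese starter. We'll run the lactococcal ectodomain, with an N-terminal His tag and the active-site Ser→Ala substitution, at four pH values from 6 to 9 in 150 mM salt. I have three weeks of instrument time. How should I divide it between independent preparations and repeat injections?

Every run in that schedule uses an inactivated variant, while the conclusion will be about the working enzyme. When a deliberate modification has a side effect, each replicate inherits it, so close agreement offers no protection.

The modification here is the missing serine. It can shift an HtrA from monomer to mostly hexamer, an effect established for just one enzyme and still unexplained. You could therefore spend three weeks charting the acid sensitivity of a particle that your starter's ectodomain doesn't form at rest. Mutant monomers and hexamers can also exchange slowly, so their proportions may partly record how each batch was handled.

Build the schedule around wild type, since the mutation may itself change the subunit count and stripping out ligands cannot rule that out. Revert the alanine before your booking begins, leaving the tag and boundaries alone. In week one, purify both proteins natively, and confirm that the wild type is full length and cuts β-casein. The handful of Gram-positive ectodomains studied tolerate purification in active form and run as monomers, so don't reject a batch for lacking trimers. In week two, extend your pH range down to about 4.5, since souring goes well below 6, compare the pair across it at 10, 50 and 200 µM, and reinject separated peaks. Give week three to two more independent wild-type preparations, and let the mutant substitute only where it has matched them.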